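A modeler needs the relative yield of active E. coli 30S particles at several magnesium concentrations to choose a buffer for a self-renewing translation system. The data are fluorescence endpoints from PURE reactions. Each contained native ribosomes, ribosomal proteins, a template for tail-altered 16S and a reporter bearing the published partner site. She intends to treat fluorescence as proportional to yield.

Measure native translation of the reporter in this PURE system before fitting yields. The reason follows from adding up the sources of light. Ignoring competition,

F = B + aLN + bE.

Here B is background, N and E are native and new subunit amounts, and a is output per native subunit with a normal Shine–Dalgarno (SD) site. Leak, L, is candidate output divided by normal-reporter output using native ribosomes alone. Finally, b is output per new subunit.

Thus F − B tracks E only if aLN is much smaller than bE. Unmodified parts make b small, so the apparent best buffer might merely favor native translation. Experience is mixed, with L anywhere from undetectable to about 0.1, so measure it locally.

No term involves new subunits reading other messages. Orthogonality can therefore be one-sided.

If L is appreciable, try complementing both the standard strong SD and the anti-SD, retaining antiparallel pairing and spacing, and supply bS1. Measured leak can reach background, near 0.02. Remeasure it, keep N near 0.03 µM, and fit once reactions lacking the 16S template give background in every buffer.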